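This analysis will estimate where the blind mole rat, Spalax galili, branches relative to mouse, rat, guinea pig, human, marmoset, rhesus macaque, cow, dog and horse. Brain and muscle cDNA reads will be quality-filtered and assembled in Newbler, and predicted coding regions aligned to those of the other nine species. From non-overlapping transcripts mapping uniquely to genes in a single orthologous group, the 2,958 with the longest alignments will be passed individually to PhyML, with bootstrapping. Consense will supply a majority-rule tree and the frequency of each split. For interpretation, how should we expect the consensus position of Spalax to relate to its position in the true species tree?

A wrong but well-supported consensus would require an error shared by most genes, since bootstrapping cannot reveal systematic bias. Selection by alignment length is one shared step. It favours long, well-expressed, conserved genes, but these have the same species history and generally resolve it better. Changing the cutoff should alter split frequencies without changing the winner.

Hidden paralogy or incomplete lineage sorting could mislead individual trees. However, the orthology filter limits the former, and the branches on either side of the Spalax divergence span many millions of years, leaving little room for the latter. Neither plausibly affects half of 2,958 genes in the same direction.

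Long-branch attraction could act across genes because rodents evolve quickly. It would have to overwhelm the substantial history that Spalax shares with mouse and rat after their separation from guinea pig, which is unlikely in long mammalian coding alignments.

The consensus should therefore match the true position among these species, with Spalax sister to mouse plus rat and guinea pig outside that group. A large majority of gene trees should agree. The split frequency measures agreement among estimated gene trees and should not be read as the probability that the placement is correct.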